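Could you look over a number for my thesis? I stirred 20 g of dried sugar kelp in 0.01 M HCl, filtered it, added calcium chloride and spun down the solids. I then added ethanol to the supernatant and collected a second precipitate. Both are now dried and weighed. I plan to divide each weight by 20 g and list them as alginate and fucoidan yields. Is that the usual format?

Calcium precipitates more than alginate, and such weak acid releases little alginate. Your pellet could hold more fucose than mannuronic acid, and its weight may overstate yield severalfold, possibly tenfold. That size is poorly established, so measure your own.

Wash, dry and reweigh both precipitates, since alginate can also reach the ethanol fraction. Hydrolyse portions beside a known alginate and measure the sugars by anion-exchange chromatography. For each, alginate yield (%) is 100 × precipitate grams × recovery-corrected mannuronic plus guluronic acid mass fraction × 0.907 ÷ 20. Meanwhile, write "CaCl₂-precipitated solids, alginate content undetermined".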